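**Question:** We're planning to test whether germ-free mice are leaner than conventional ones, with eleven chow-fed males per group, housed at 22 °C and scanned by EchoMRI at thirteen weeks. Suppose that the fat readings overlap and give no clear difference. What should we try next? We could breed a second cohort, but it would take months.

**Best answer:** First ask what else your readout counts. A total with an unrecognised second source overstates the first, and repetition only makes the wrong number more precise. In gut fermentation cultures, acid carried in with digested food gets attributed to the bacteria, because the water control has none of it. Even an acid they consume can look produced.

Your germ-free mice carry something in as well: a caecum about six times the usual weight. It can lift their fat readings into the conventional range, so overlap wouldn't establish equal adiposity.

EchoMRI treats those caecal contents as fat to a different extent in each animal, which rules out a fixed discount. Taking the caecum off the body weight leaves the reading unchanged, while cutting it out and rescanning can make conventional mice read fatter.

Before breeding more, dissect the cohort you have, and declare depot mass the primary outcome now. Have a helper remove the telltale caeca, then weigh the interscapular brown, inguinal and visceral depots blind, following the same anatomical boundaries every time.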